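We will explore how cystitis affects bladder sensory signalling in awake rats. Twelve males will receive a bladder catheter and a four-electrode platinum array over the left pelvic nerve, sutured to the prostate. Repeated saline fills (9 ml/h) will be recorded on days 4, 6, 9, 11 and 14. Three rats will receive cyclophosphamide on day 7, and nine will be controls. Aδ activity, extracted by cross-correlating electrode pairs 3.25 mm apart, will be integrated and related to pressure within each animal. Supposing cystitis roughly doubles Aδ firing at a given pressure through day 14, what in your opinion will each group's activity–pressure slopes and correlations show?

Your two measures respond to different things. The slope reflects how much activity each increment of pressure produces, whereas the correlation reflects how tightly activity follows pressure. Doubling firing at every pressure doubles the underlying slope but need not change the correlation.

The main risk is that encapsulation or electrode deterioration reduces the signal. To hide a doubling, sensitivity would have to halve, which means roughly a 30% amplitude loss if your measure scales with signal power. Platinum should deteriorate very little in two weeks, and anchoring the array limits movement. Some tissue reaction will occur, but your baseline starts after the earliest surgical changes, and cross-correlation helps reject uncorrelated noise. Modest drift is likelier than a halving between days 6 and 9, and your nine controls will show its size.

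Efferent and muscle activity could also contribute, especially during voiding. However, Aδ impulses at roughly 2–10 m/s cross 3.25 mm in about 0.3–1.6 ms. Efferent delays have the opposite sign and muscle pickup is nearly simultaneous, so neither should dominate during filling.

I expect controls to keep positive, broadly stable slopes and clear positive correlations through day 14. Treated rats should resemble them on days 4 and 6, then show slopes around twice their own baseline on days 9, 11 and 14, provided the integrated measure scales with firing rate. Their correlations should stay similar or rise slightly. Express slopes relative to each rat's baseline, since electrode coupling will differ between animals.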